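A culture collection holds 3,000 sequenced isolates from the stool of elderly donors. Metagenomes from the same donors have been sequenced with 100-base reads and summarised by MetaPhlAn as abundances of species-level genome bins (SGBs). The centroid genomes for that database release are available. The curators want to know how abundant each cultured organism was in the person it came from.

An organism with genome g yields reads, those reads hit marker genes, and the profiler credits an SGB. Call that SGB P(g). The abundance we want therefore lies in row P(g).

Whole-genome comparison supplies something else, A(g), the best FastANI centroid above 94% identity and 30% aligned fraction. Because A uses all shared sequence and P uses only markers, a common database cannot guarantee A(g) = P(g). Close relatives largely share markers, so a discrepancy can extend across a bin, however high the identity. Reading row A(g) then returns zero or another organism's abundance.

To evaluate P, recreate the process: simulate 100-base reads from g alone at tenfold coverage and profile them with the original version, database and settings.

Since discrepancies can be bin-wide, every bin needs sampling. Three to five random members is plausible, though unvalidated. If all return one SGB, assign it to the entire bin. If they differ, evaluate every member.

Finally, P does not require A to exist, so profile every genome that failed the cutoffs too. Exclude only those lacking both labels.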